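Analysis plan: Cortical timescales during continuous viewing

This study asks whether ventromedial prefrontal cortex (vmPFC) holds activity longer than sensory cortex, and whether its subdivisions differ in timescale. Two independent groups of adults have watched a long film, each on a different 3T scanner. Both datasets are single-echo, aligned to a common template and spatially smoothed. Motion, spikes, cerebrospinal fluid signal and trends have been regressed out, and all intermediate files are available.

The primary outcome will be the agreement between datasets after their timescale maps are adjusted for temporal signal-to-noise ratio (tSNR). Raw estimates cannot be treated as conservative. In smoothed data, poor signal near the sinuses appears to behave as slow noise that survives routine denoising, and tSNR may account for around half the variance in a vmPFC map. Published findings are mixed, so we will measure this relationship ourselves.

1. We will calculate voxel tSNR as the temporal mean, taken before denoising, divided by the temporal standard deviation.
2. We will compute autocorrelations to 100 seconds, or further if they have not leveled off. Regional summaries will use the median across voxels.
3. We will fit A(t) = a·exp(−bt) + c and define decay time as ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 will be flagged as never crossing, and other thresholds will be examined.
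4. Within each dataset separately, we will plot decay time against tSNR, regress it on tSNR and retain the residuals. A negative slope will warn that poor signal may be imitating slow activity.
5. We will correlate the two residual maps. Subdivisions will be described only where they appear in both. Agreement will not be taken as proof of neural origin, since artifacts tied to anatomy can recur.
6. We will compare vmPFC with primary visual cortex within participants, then repeat using voxels matched on tSNR. Conclusions will rest on the ordering, because absolute vmPFC values can differ about twofold between acquisitions.
7. We will vary smoothing and high-pass filtering. The association could weaken with filtering or reverse when thermal noise dominates, although filtering also removes slow neural signal.

Any analysis of how long multivoxel patterns persist will receive the same scrutiny.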